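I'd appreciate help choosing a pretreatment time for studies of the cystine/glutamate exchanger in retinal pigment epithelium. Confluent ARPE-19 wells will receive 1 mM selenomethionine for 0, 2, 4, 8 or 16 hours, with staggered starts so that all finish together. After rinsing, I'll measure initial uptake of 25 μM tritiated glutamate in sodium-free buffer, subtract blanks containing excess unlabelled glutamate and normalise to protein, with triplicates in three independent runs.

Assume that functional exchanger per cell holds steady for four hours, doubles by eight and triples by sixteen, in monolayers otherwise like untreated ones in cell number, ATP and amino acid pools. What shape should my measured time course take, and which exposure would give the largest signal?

This assay was worked out in adherent cultures such as fibroblasts, and it relies on an accessible membrane, an internal glutamate pool for exchange, and little competing sodium-independent transport. ARPE-19 fits well. Confluent epithelium could hide basolateral transporters, but that would distort the curve only if treatment substantially changed their distribution or accessibility, which nothing here suggests. Your stipulated amino acid pools also remove altered exchange drive as an explanation.

Residual selenomethionine could conceivably compete with the tracer, but it is a neutral amino acid and a poor match for this anionic exchanger, and rinsing leaves little behind. Other saturable glutamate routes would survive your blank subtraction and compress the fold change, but they would need to carry a sizeable share of basal uptake, which is unlikely without sodium. At 25 μM, initial uptake should scale with functional exchanger, and protein normalisation should preserve that relationship.

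You should see a lag followed by a rise, with relative uptake of about 1, 1, 1, 2 and 3 at 0, 2, 4, 8 and 16 hours. Use 16 hours for the largest signal among those tested, keeping the uptake interval linear in those fastest wells. The series will not establish whether the response peaks later.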